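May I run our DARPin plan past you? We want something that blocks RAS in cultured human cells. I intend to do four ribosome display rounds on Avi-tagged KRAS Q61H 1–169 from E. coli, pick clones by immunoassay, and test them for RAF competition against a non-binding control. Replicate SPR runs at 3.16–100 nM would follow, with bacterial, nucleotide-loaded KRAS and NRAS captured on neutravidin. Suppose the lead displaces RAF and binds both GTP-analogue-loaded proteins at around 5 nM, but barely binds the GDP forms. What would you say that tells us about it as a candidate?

I first picture the RAS molecule being loaded with nucleotide, waiting, and then sitting on neutravidin as buffer flows past. Is it still in the intended state when the DARPin arrives? With magnesium present, nucleotide stays tightly bound, and the usual analogues hydrolyse slowly. Substantial decay would mainly reduce the binding capacity, and your clear contrast with the GDP forms tells me that the two states survived.

Next I wonder whether the DARPin would recognise the RAS it meets in a human cell, which is full length, lipidated and attached to a membrane. The missing tail and its processing would matter if the epitope lay near the truncation or tag. But nucleotide dependence and RAF displacement both point to the switch regions, which fold properly in bacteria and are identical in KRAS and NRAS. That surface must also remain accessible at the membrane for RAF to bind. Tag recognition would not explain the GDP discrimination, so I see little reason to expect failure here.

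Finally, I follow the DARPin itself. It will not cross the plasma membrane efficiently unaided, but when expressed inside, it needs no disulfides and should fold well. At around 5 nM affinity, ordinary expression levels should let it compete with effectors.

I would call this a strong candidate: a high-affinity, active-state-selective RAF competitor that binds KRAS and NRAS, and probably HRAS too. I would expect it to inhibit active wild-type RAS as well as mutant. Cellular blockade remains to be shown, so I would express it alongside your non-binding control and measure phospho-ERK.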